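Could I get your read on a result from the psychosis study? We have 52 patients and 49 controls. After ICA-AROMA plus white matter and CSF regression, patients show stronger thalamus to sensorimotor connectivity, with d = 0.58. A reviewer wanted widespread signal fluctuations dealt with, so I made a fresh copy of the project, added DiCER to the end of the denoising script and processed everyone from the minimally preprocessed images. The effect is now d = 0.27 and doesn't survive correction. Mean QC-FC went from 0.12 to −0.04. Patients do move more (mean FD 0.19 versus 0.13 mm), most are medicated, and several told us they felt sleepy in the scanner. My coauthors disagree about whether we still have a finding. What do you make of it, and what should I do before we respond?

I think you have a plausible but processing-sensitive result, and I wouldn't interpret the drop until you've checked the rerun. Thalamic-sensorimotor hyperconnectivity is well established in psychosis, but most likely part of your original effect reflected widespread fluctuations from motion, breathing or drowsiness. DiCER may also have removed real neural signal. QC-FC nearer zero can't distinguish these, and each d has a 95% interval of roughly ±0.4.

1. Separate adding DiCER from rerunning AROMA. Its ICA starts randomly, and DiCER can amplify the differences, enough to flip the sign of a mean QC-FC like your −0.04. Check that software versions and settings match, and compute the effect from the new copy just before DiCER. If it isn't about 0.58, apply DiCER to the original denoised files instead. Either way, measure how much d varies by repeating everything from the ICA onward about ten times with different recorded seeds, confirming that the decompositions differ. Compute d and QC-FC with and without DiCER in each repetition.
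2. Run global signal regression on those same files. If the effect survives that but not DiCER, overcorrection becomes more plausible. If both shrink it, it depends on widespread signal.
3. Look at what DiCER removed. Compare carpet plots, regressor counts and variance removed between groups, and see whether the regressors load on thalamus and sensorimotor cortex.
4. Test motion directly by covarying mean FD and repeating the analysis in a motion-matched subset. Judge by effect size, since you'll lose power.
5. Take the sleepiness seriously, because drowsiness alters this very circuit. Use any ratings or eye recordings, or compare early and late halves of the scan as a rough check. Examine antipsychotic dose and sedatives within patients, though this can't fully separate medication from diagnosis.
6. Bootstrap participants to get an interval on the change in d, averaged over repetitions, since losing significance doesn't itself show that the estimates differ.

In the response, keep the original analysis as primary and show all three pipelines with intervals and QC metrics, plus the mean and range across repetitions. If the effect holds across reruns and under motion matching and global signal regression, report it as supported, and as attenuated by DiCER if that drop is consistent. Otherwise, say it depends on the run or can't be separated from widespread fluctuations, and soften the abstract accordingly.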